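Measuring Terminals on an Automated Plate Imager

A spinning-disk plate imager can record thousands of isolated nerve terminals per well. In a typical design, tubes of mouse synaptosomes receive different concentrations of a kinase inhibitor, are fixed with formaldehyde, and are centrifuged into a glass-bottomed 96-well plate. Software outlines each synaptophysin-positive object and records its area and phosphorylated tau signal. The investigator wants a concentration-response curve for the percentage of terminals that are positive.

Although the readout comes from a plate, fixation happens in suspension. There, formaldehyde makes synaptosomes clump, and chilling, shortening or quenching the reaction does not prevent it. The software may outline several terminals as one and call the whole object positive when only one member is. An area cutoff misses small pairs and may discard large single terminals.

The remedy is the amine crosslinker EGS, ethylene glycol bis(succinimidyl succinate), which glycine inactivates irreversibly.

Coat the wells with polylysine beforehand. Have the treated synaptosomes in ice-cold PBS, with no amine buffer to compete for the crosslinker, and give each sample a single pass through a 27-gauge needle. From a newly made 100 mM stock in anhydrous DMSO, add EGS at 1:40 to reach 2.5 mM. After 10 minutes, bring the samples to 50 mM glycine, pH 7.0, and hold them at 4°C for half an hour. Dispense them and let the plate stand for an hour. Their negative surface charge holds them on the positive coating, so omit the plate spin. Follow with two PBS rinses, 10 minutes in 0.05% Triton X-100, blocking and antibodies.

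Synaptosomes also stick together before any fixative is added, increasingly so with pelleting and delay, and dilution does not separate them. Keep spins few, and stagger the treatments so that no tube sits waiting.

Reserve wells for controls. Serial dilutions identify a loading at which objects seldom touch by chance. Unfixed material at that loading should show the same brightfield size distribution as fixed material, which needs confirming because the benefit of EGS has not been quantified. Wells stained for VGLUT1 and VGAT, which rarely share a terminal, expose aggregates that both other controls overlook. Examine these at every inhibitor concentration, and validate the phosphospecific antibody after EGS, before fitting the curve.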